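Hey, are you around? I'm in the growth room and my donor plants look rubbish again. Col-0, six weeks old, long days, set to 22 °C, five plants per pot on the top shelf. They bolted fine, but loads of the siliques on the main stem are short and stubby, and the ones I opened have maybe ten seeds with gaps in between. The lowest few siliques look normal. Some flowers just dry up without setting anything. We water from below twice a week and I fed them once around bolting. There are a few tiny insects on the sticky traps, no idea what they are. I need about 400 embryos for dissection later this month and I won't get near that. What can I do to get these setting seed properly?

My best bet is heat on that top shelf, which damages pollen and gives you stubby, gappy siliques. It can be several degrees above the set point up there, and normal lower siliques fit with the stems growing up towards the lamps. Move the plants to a cooler, lower shelf now, and leave a min/max thermometer where the flowers were. Readings approaching 28 to 30 °C would make heat very likely.

While you're there, check these too:

- The insects could be thrips, which feed on flowers and pollen. Tap a few inflorescences over white paper and look for slender, yellowish or brown insects about 1 mm long. If you find them, bag the worst plants and ask the facility about predatory mites or spinosad. Little dark flies around the compost are probably fungus gnats and unlikely to explain this.
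- Five flowering plants can dry out a pot between waterings. If the pots feel light, water now, then check daily without leaving them standing in water.
- They may be hungry, especially if the leaves are pale or purple. Give half-strength balanced feed weekly.

Look at a few freshly opened flowers with a lens as well. Little or no pollen on the stigmas supports a pollination problem, and dabbing them with flowers from healthy Col-0 can both confirm it and get you some full siliques.

The stubby siliques won't recover, so trim off the worst stems and let the side shoots take over. New flowers should set better in one to two weeks, with embryos ready roughly 10 to 14 days after that, so this month will be tight. Mark newly opened flowers with thread to time your harvest.

Fortunately, a good silique holds about 50 seeds, so 20 to 25 should cover your 400 even with staging losses. Ask around for spare flowering Col-0, since embryos from stressed plants may respond poorly, and sow a backup today at one or two plants per pot.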